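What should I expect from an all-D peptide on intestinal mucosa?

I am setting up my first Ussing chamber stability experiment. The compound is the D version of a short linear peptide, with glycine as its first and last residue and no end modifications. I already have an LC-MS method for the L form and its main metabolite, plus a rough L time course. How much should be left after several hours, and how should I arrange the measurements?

Plan for a half-life only about twice that of your L form, which may leave very little after several hours. Glycine is achiral, so making the peptide all-D did not change its end residues. Brush-border peptidases can still remove them, and you cannot rely on nearby D-residues to prevent it.

1. Verify the ends on the synthesis report. Even one unblocked glycine is reason to prepare for substantial loss. Capped or cyclic peptides, and those with D-residues at both ends, may last far longer and fall outside this estimate.

2. Double the L half-life from comparable tissue. If your time course is unusable, begin with about 80 minutes for the D form.

3. Work out the fraction left as 2^(−t/half-life), with t measured from dosing. An 80-minute half-life leaves about 12% at four hours. Halving and doubling that half-life gives a margin of about 2% to 35%.

4. Run standards from around 1% of the dose to above the full dose. Make sure the lowest level is still measurable after quenching. Your L comparator may drop below it.

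5. Extend the method to products trimmed at the N-terminus, at the C-terminus and at both. The favored product can switch with D-substitution, so watching only your known metabolite could hide most of the breakdown.

6. Do a pilot with several samples inside the first two predicted half-lives, such as 0, 20, 40, 80, 120 and 160 minutes. Fit ln(concentration) against time and calculate −0.693/slope. Look for curvature before extrapolating, and check that fragments appear, since adsorption and uptake also lower the parent.

7. If you measure activity too, add the main fragments with the parent. They can inhibit at large excess, although their importance at naturally formed levels is uncertain.

The factor of two rests on limited evidence, and experience elsewhere is mixed. Tissue condition and the ratio of area to volume also matter, so let your pilot decide.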